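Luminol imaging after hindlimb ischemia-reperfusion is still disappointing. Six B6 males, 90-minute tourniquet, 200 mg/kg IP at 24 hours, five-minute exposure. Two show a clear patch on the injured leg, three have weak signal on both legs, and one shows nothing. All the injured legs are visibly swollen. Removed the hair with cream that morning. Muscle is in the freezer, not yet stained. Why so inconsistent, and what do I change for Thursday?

I suspect the hair removal cream is behind the weak bilateral signal, since it irritates skin and luminol detects superficial neutrophils much better than deep ones. The blank mouse may have had a missed IP injection. Uneven ischemia is the other candidate, because a tourniquet that blocks only the veins still causes swelling.

For Thursday, use clippers alone, or depilate two to three days ahead and rinse well. Note any dark skin patches, which block light in B6 mice. Make fresh luminol sodium salt, keep 200 mg/kg and the 24-hour time point, and inject under the scruff for more dependable delivery. Keep the mice warm and take consecutive five-minute exposures for about 25 minutes, with an open filter, f/1 and high binning. Standardize the tourniquet and confirm loss of flow, ideally by Doppler. Include an uninjured mouse with cream on one leg that morning to test the irritation idea directly.

If you can, stain the frozen muscle from both legs for Ly6G or MPO first. Similar infiltration in all six injured legs points to the imaging, while infiltration mainly in the two bright ones points to the tourniquet. If neutrophils are plentiful but the signal stays weak, image the exposed muscle immediately after euthanasia, or use tissue MPO activity as your main readout.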